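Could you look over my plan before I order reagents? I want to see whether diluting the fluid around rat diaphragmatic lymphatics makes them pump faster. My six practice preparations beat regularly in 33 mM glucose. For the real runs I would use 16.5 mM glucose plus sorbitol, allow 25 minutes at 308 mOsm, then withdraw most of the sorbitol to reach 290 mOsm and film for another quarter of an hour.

Order mannitol instead. Sorbitol would depress your baseline by around a fifth, so withdrawing it could mimic osmotic acceleration, even after normalization. First check your glucose levels against about 5 mM, since excess glucose can inhibit pumping too. Spend your 25 minutes in non-suppressive glucose-only buffer, because mannitol stays reliable for only about 20 minutes altogether. If 16.5 mM glucose passes, keep it fixed, record five minutes with 16.5 mM mannitol, then fifteen with 1 mM. Confirm that unswitched mannitol controls match glucose-only preparations at 308 mOsm throughout.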